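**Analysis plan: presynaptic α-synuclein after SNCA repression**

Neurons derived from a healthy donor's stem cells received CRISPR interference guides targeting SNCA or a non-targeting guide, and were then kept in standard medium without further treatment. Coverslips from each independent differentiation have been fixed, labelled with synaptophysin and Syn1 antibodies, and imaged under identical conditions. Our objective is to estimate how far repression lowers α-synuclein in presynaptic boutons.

Syn1 intensity will serve as the sole measure of depletion. Confirmation with a C-terminal antibody would be needed if α-synuclein were aggregating, because aggregation may conceal the Syn1 epitope and imitate loss. These healthy neurons have only had transcription reduced, so that concern does not apply.

We will segment boutons on synaptophysin, subtract background from their Syn1 signal, and obtain one mean per condition for each differentiation. Percent depletion will be reported as 100 × (1 − repressed mean / non-targeting mean), with differentiations as the replicates.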